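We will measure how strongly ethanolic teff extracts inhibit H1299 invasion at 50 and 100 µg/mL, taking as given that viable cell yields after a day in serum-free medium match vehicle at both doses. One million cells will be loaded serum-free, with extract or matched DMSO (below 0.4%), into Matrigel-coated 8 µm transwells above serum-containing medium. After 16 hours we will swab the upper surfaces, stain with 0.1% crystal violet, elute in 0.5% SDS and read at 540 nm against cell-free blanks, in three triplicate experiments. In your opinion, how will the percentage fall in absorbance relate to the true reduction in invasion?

If I imagine this giving a wrong answer with clean controls, my first suspect is that the extract left fewer living cells to cross. To mimic substantial inhibition, it would need to remove a substantial share of them within 16 hours. Yet viable yields match vehicle over a longer period at both doses. Serum below the membrane could allow some division that the serum-free check misses, but cells spend only part of the assay there, so I'd expect little effect.

Next I think about what else holds colour. Crystal violet stains Matrigel and the membrane, which would dilute the percentage fall, but coated cell-free blanks subtract that. Extract pigments should mostly wash away, and would contribute little beside the dye. Cells left on top would escape the blank correction, although thorough swabbing and a look down the microscope deal with them.

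The step those controls really can't see is a ceiling from loading a million cells. That is roughly a dense monolayer in a six-well insert, but many layers in a 24-well one. If vehicle cells filled the underside, or their eluate exceeded the reader's linear range, inhibition would be understated. However, only cells that get through the Matrigel within 16 hours are measured, usually a small fraction, and heavy loading doesn't itself stop that passage responding to an inhibitor. I'd check that the vehicle underside is subconfluent, particularly with small inserts, reduce the load if it isn't, and dilute any dark eluates.

I expect the percentage fall in blank-corrected absorbance to approximate the true percentage reduction in invading cells at both doses, so a 40% fall would mean roughly 40% fewer cells crossed. It shouldn't be appreciably inflated by toxicity. That reduction could reflect effects on attachment, motility or matrix degradation, which this assay measures together.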